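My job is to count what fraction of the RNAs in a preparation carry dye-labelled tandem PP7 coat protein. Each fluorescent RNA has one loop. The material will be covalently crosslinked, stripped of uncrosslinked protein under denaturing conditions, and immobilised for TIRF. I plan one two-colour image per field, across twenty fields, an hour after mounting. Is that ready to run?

One look after a long delay makes me ask whether the thing I'm counting will still be there. People hunting the precursor of the bacterial pigment pyomelanin can miss it in an already brown culture, probably because it has oxidised away.

The equivalent here would be protein leaving its RNA. In live U2OS cells it does so after about 3.6 s on average, then another molecule takes its turn, so a snapshot misses many RNAs that recruit perfectly well.

But that requires a reversible attachment. Every protein remaining in my preparation will be covalently joined, so there is no departure and replacement to overlook. A movie would only show me the same complexes again. I'll take the twenty images as planned and report the fraction of RNA spots with a protein signal.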